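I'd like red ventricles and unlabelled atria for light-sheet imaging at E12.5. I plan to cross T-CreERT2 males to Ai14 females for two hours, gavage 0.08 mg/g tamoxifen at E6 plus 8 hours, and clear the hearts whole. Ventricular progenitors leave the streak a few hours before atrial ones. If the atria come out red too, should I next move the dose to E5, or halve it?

Both changes ask a fading signal to discriminate between closely spaced groups of cells. That is unreliable when the signal outlasts the gap, especially if the second group is more responsive.

Tamoxifen remains effective for at least 24 hours, and atrial progenitors leave when T, and hence CreERT2, is more abundant. This probably explains why your schedule gives roughly 30% ventricular coverage against nearly 90% in the atria. Dosing at E5, a day before T comes on, leaves the early cells with both little drug and little Cre. Expect sparse label, with no assurance of clean atria. Selectivity from a smaller dose is unproven too.

Because driver strength works against you, change to a driver that atrial progenitors lack. Induce Foxa2-CreERT2 at E6 plus 21 hours. It marks only about a tenth of the ventricular myocardium and misses some hearts altogether, so collect extra embryos and screen them before clearing. Expect label in outflow tract, endoderm and axial mesoderm as well. Keep your E12.5 endpoint, and verify exclusion in the fully distinguishable atria.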